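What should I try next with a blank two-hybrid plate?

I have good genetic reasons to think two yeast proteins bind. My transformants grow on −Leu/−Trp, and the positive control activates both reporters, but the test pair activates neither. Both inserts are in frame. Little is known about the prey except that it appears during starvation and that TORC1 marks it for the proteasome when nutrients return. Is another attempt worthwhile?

Most people would reach for rapamycin, since the nutrients in your agar are probably telling TORC1 to dispose of the prey. Unfortunately, your readout needs dividing cells. A dose that protects the prey can stop growth, while one that permits colonies may leave destruction running.

Block the proteasome itself, so that even phosphorylated prey survives. Cool autoclaved agar to about 55°C, then add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS per liter. That gives 75 µM drug, 0.5% DMSO and 0.003% SDS. Don't skip the detergent, because your usual strain takes up little drug without it.

Make −Leu/−Trp plates and separate selections that also lack histidine or adenine, plus a set with only DMSO and SDS. Spot tenfold dilutions beside your controls and allow three days at 30°C. Look for better growth than the negative control under selection, with similar growth on −Leu/−Trp.

Support for this dose is thin, so blot for increased prey before believing another blank. Confirm any positive by an independent assay.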